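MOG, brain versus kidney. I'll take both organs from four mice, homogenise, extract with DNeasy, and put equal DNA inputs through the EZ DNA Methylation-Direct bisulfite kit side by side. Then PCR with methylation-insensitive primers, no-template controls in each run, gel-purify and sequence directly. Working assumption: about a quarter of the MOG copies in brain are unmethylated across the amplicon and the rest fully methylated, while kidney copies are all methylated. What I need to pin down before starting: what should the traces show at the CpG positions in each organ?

Obvious reading: bisulfite turns unmethylated C into U, which is read as T, while methylated C stays C. Direct sequencing averages over all the copies. Kidney should therefore give a single C peak at each CpG, and brain should give a main C peak with a smaller T peak beneath it, roughly three to one. Reading the opposite strand, that becomes G alone in kidney and G with a minor A in brain.

Could conversion or PCR bias undo this? Incomplete conversion leaves unmethylated C as C, so it would shrink the brain T peak and could not put one into kidney. It would have to be severe to erase a quarter of the signal, whereas these kits normally convert about 99%. Unwanted conversion of methylated C is usually a few percent at most and would affect both organs. Both get the same extraction, input and side-by-side treatment, so there is no good reason for conversion to differ by organ in all four mice. The traces also carry their own check, since non-CpG cytosines should read essentially as T.

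PCR can favour one version of the converted sequence, but the primers do not discriminate by methylation, and amplification cannot enrich unmethylated copies in kidney if there are none. Modest bias, along with uneven Sanger peak heights, could shift the brain ratio. It would take a severalfold bias against the unmethylated copies to bury a 25% component in the baseline, and nothing here suggests that.

The obvious reading holds. I expect mixed C/T peaks at every readable CpG in brain, with T at roughly a quarter of the signal and fairly similar from site to site, and C alone at the same positions in kidney, in all four mice.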